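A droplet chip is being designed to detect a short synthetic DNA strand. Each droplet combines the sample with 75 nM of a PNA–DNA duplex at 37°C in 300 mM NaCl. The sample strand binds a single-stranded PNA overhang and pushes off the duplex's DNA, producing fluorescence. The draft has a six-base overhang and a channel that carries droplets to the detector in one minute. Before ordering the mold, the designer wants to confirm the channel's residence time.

Lengthen the PNA overhang, or toehold, to ten bases, and provide tens of minutes of incubation. One minute would suit an all-DNA system, which typically levels off near 10⁶ M⁻¹s⁻¹ at six bases. DNA invading a PNA–DNA duplex under these conditions keeps gaining speed through ten bases and even then only approaches 10⁵ M⁻¹s⁻¹. The likely reasons are that the invader must break strong PNA–DNA pairs and that warmth weakens toehold binding. The draft chip would read barely reacted droplets.

1. Keep all ten bases, since each one removed can cost up to about twofold. Avoid purine-rich or self-complementary PNA, which can aggregate or fold.
2. If the PNA must be shorter, trim the duplex while keeping it stable. This costs little speed.
3. Make the displaced strand from natural D-DNA unless you need nuclease resistance, because natural inputs displace L-DNA more slowly.
4. With reporter concentration R in large excess, estimate the time to 90% signal as t90 ≈ 2.3/(kR). At 75 nM, an optimistic k of 10⁵ M⁻¹s⁻¹ gives about 5 minutes. A cautious 3 × 10⁴ M⁻¹s⁻¹ gives 17 minutes, so provisionally allow at least 20. More reporter shortens the wait but raises background.
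5. Before making the mold, follow pure input in a cuvette, reading every 15–30 seconds for at least an hour. Establish the endpoint separately, for example by annealing an identical mixture, because slow traces can look finished.
6. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Confirm that doubling R doubles k_obs, then set the residence time from your measured rate.

The planning figures rest on a narrow range of unstructured sequences. GC content, temperature and attached labels may shift them, and gains beyond ten bases are uncertain. RNA inputs can be ten to a hundred times faster and need their own timing.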